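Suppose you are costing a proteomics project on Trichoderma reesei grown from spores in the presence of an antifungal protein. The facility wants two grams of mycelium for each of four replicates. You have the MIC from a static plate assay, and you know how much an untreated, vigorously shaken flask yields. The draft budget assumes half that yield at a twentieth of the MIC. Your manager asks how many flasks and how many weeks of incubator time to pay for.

Your whole budget hangs on a yield nobody has measured, and it could be zero. Shaken cultures can fail at about MIC/60 and give just a few percent of normal mass at MIC/130, despite more nutrients and more spores. We cannot say how widely that holds, so fund a pilot first. Under the final flask conditions, halve the dose stepwise from MIC/16 to about MIC/1,000, include an untreated control, and weigh the harvests. Pick a reproducibly inhibitory dose that leaves usable material. Now divide two grams by that yield, round up, and multiply by four. Book incubator time for that many flasks.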